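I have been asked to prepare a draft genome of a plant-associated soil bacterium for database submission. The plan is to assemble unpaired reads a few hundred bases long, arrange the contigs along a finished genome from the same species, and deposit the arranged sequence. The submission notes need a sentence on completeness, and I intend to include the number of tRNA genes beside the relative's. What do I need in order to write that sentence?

I should scan three things with one tRNA predictor and one set of options: the finished relative, every contig, and the arranged sequence. Then I will align the draft to the relative and record where each locus appears.

Two bare totals could mislead. In E. coli K-12, unpaired 400-base reads put through Newbler and SynMap leave about half the tRNA genes out, overwhelmingly from clusters and rRNA operons at contig breaks. I expect something similar, though my organism and software need their own figure.

Reads failing to cross repeats is the leading explanation for those breaks. From there I see two routes, with no clear favourite: the genes may never get into contigs, or collapsed copies may sit on small contigs that ordering rejects. Comparing my second and third scans will show how much ordering removes.

Before describing anything as deleted, I will search the raw reads, starting with lone genes distant from breaks. I will include any unplaced contigs carrying tRNAs in the submission and report each count with the sequence it came from.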